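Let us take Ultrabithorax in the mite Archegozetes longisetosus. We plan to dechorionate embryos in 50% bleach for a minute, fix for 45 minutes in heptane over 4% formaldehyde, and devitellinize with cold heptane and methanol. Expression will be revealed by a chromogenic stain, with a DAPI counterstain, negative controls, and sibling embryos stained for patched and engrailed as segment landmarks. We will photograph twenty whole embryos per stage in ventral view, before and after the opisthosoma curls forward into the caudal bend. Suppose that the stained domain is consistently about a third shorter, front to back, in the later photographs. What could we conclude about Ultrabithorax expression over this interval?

Picture a cell expressing Ultrabithorax in the opisthosoma. It gets a minute of bleach and then fixative, leaving little time to change its expression. Methanol may shrink the tissue, but both stages receive it, and an extra third of shrinkage at one stage is unlikely.

Between stages, however, that cell moves. It starts on a surface facing your camera, then rides into the caudal bend, where its tissue tilts away and may lie beneath other layers. Projected length scales with the cosine of the tilt, so about 48 degrees removes a third with no change in expression. A forward curl can easily supply that, and would do so consistently in all twenty embryos. Sibling landmarks help identify segments, but they are foreshortened too and don't place the boundaries in the same specimen.

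You could conclude only that the domain's ventral projection shortens. The bend is the likeliest explanation, so this is not evidence that expression retracts. Image laterally or dissect and flatten the germ band, measure along the curve, and ideally co-stain for engrailed or patched. Ultrabithorax occupying fewer segments, or a smaller share of a segment's DAPI-stained cells, would support real restriction.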